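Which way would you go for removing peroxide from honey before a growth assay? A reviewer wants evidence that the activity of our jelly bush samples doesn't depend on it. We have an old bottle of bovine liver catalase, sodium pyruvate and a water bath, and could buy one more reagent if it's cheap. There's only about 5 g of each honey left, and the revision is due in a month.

I'd use catalase, which is what the reviewer will expect. Test your bottle today by adding a little to 3% hydrogen peroxide, which should foam immediately. If it's sluggish, buy fresh catalase. Otherwise, spend the money on peroxide test strips.

- Dissolve 1 g of each honey in broth to 2.5 mL and split it between the two arms. That covers duplicate microplate series, so three independent runs leave you 2 g spare.
- Compare closely spaced dilutions, roughly 2 to 20% w/v, with and without filter-sterilised catalase at about 1,000 U/mL. Keep the protein near or below 0.2 mg/mL if activity allows, as catalase may also partly weaken methylglyoxal, the main antibacterial in jelly bush.
- Include catalase alone, and an inhibitory peroxide dose with and without catalase. Also spike peroxide into honey plus catalase and confirm with strips that it disappears, including after overnight incubation.

An unchanged MIC with those controls working answers the reviewer. If catalase raises it slightly or shortens the lag, borrow some methylglyoxal and test it in sugar syrup at your honeys' level, with and without catalase. A similar shift there means you needn't invoke honey peroxide. Rehearse on supermarket honey first to save your samples.

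Pyruvate at about 10 mM is a reasonable backup, but it is also a nutrient and helps stressed cells recover, so it needs its own control. Skip the water bath, because heat inactivates glucose oxidase without reliably removing existing peroxide and can change methylglyoxal levels.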